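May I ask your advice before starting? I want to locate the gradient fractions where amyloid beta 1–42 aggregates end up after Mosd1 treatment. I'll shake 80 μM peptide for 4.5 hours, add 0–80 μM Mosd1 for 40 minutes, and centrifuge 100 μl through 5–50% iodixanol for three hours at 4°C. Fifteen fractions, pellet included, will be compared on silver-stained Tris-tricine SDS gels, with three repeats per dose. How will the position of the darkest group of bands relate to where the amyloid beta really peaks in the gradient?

It helps to follow the peptide through your experiment. After shaking and Mosd1 treatment, it enters the gradient as a mixture of assemblies. Over the next three hours they separate, become diluted and stay cold, which slows further growth. Some fragile oligomers may shed monomer, but substantial dissociation would be needed to move the peak, and trailing is more likely. In any case, the gel will report where that material ended up.

Next, the peptide meets SDS, and most assemblies fall apart into a band near 4.5 kDa, perhaps with some small oligomer bands. Their gradient position is already recorded by the fraction they occupy, so this loses nothing you need. Highly resistant material could remain in the tube or well, so solubilise the pellet thoroughly and allow for its resuspension volume.

Finally, the peptide meets silver, whose response is nonlinear and saturates. To put the peak in the wrong place, staining would have to make a poorer fraction darker than a richer one. You are comparing the same peptide on the same gel, so that is unlikely. You have roughly 36 μg in the gradient, ample for detection, and saturation would mainly make neighbouring rich fractions look equally dark. A smaller load would separate them.

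The darkest group of amyloid beta bands should therefore coincide with the real peak, to within roughly a fraction. Load equal proportions of each fraction and compare lanes within each gel. You can trust the location and clear shifts with Mosd1 dose, although twice the darkness will not mean twice the peptide.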